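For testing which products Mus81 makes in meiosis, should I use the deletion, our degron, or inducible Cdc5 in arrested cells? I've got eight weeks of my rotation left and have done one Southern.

I'd use inducible Cdc5 in ndt80Δ cells, comparing cells with and without Mus81, provided the strains already exist. Cdc5 triggers resolution of accumulated joint molecules, but also activates MutLγ, so you need that comparison, ideally in mlh3Δ, to assign products to Mus81. Your degron is the best partner if it's already validated in meiosis, because it lets intermediates form normally before depletion.

Arrested cells keep making breaks and noncrossovers. This can make a nuclease look crossover-specific even against an uninduced control, probably because it also cuts young intermediates that would have become noncrossovers anyway. If your strains have Rec104 anchor-away, stop new breaks with 1 µg/mL rapamycin at 7 h and check that uninduced products plateau. Otherwise, treat any crossover bias as provisional.

1. In weeks 1 and 2, check that the strains carry a recombination reporter such as HIS4LEU2, confirm depletion and Cdc5 induction by western, and practise on spare DNA with a digest that distinguishes crossovers from noncrossovers.
2. In weeks 3 to 5, run two independent time courses. Split each culture four ways, with and without depletion and with and without Cdc5. For SK1, start depletion at about 7 h, add estradiol (1 to 4 µM) at 8 h, and sample at 8, 10 and 12 h. Freeze duplicate pellets so that a failed blot doesn't cost you a time course.
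3. In weeks 6 to 8, finish the one-dimensional Southerns, quantify both products as fractions of lane signal, compare their gains from 8 h, and leave room for one repeat. I'd skip two-dimensional gels unless someone can run them with you.

With MutLγ present, expect a partial effect at most, since it makes most crossovers. In mlh3Δ with breaks shut off, expect roughly equal gains in both products. Without either nuclease, Sgs1-Top3-Rmi1 slowly makes noncrossovers, so an unchanged band doesn't show that Mus81 makes none of that product. Avoid removing Sgs1 throughout meiosis, since that changes which intermediates form.

If the combined strain doesn't exist, use the degron in an ordinary time course, since strain building could take half your remaining time. If the degron is untested or depletes poorly, compare the deletion with wild type. That is the simplest experiment to finish, although it mixes early recombination defects with resolution defects. Either way, measure products in DNA from the whole culture, because poor sporulation and spore viability bias tetrad data.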